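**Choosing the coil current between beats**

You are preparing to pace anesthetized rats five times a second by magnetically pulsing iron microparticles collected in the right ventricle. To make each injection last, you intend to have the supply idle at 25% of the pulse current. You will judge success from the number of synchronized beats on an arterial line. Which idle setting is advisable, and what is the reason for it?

**What to expect:** Idling at 25% loses roughly nine in ten captured beats, or more. Narrowing the gaps to 40 ms does likewise.

**Why it happens:** A shortage of particles is not the cause, because brief pulses from zero bring capture without a new injection. The actual mechanism is unsettled. The particles may have to loosen before striking the wall again, or the tissue may have to be unloaded to recover its sensitivity.

**How to check:** Lower idle currents may or may not be harmful. Count beats with yours, then change to the pulses below on the same load. Only improvement is decisive, since capture fades with time. If neither paces, examine particle load, magnet position and field. Otherwise, compare them in separate, freshly loaded animals.

**What to do:** After collecting under steady current, apply square pulses for 40 ms with 160 ms gaps. Verify that the current reaches zero, and use a low-coercivity core so that the field does too. Leave the idle setting at zero, accepting washout and typically 4–20 seconds of pacing.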